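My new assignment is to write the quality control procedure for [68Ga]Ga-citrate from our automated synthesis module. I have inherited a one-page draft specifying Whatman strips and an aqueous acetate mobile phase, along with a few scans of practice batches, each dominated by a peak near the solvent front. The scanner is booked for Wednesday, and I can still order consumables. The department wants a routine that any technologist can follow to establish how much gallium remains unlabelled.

My first move is to order iTLC-SG. On paper in this buffer, free gallium can split between Rf 0.2 and 0.95, with the fast portion buried in the product peak. Purity is then overstated by the free gallium percentage multiplied by the fraction that migrates. I don't know that fraction, and product scans cannot supply it. The evidence is limited and other labs' results are mixed, so I will try eluate on our paper too.

The procedure will go as follows.

1. I will make the mobile phase from 1.36 g sodium acetate trihydrate and 0.58 mL glacial acetic acid in 100 mL water.
2. Before assessing any batch, I will run eluate and product on separate iTLC-SG strips, expecting Rf values around 0.1 and 0.9. The eluate must give one peak near the origin and nothing in the product region. Everything else depends on this.
3. For controls and samples alike, I will start with a few microlitres and develop over 8–10 cm.
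4. I will set the boundary on the baseline between the control peaks, around Rf 0.5.
5. With background and decay corrected, I will calculate purity (%) = 100 × product counts / total strip counts. The customary requirement is above 95%.
6. I will develop a second iTLC-SG strip in acid-citrate-dextrose solution A and calculate colloid (%) = 100 × origin counts / total strip counts. Free gallium joins the product at the front, so this strip cannot measure it. Colloid should already count against purity in step 5, so I won't subtract it again.

If I spike a batch to check recovery near the limit, excess citrate may bind the added gallium. Low recovery would not by itself prove poor separation.

Should the controls fail, I will try iTLC-SG in methanol/acetic acid (9:1), with free gallium at the origin and product at the front. Paper in acetone/glacial acetic acid (3:1) is another option, giving about 0.3 and 1. I will avoid paper in methanol/10% ammonium acetate (1:1), since 0.1 and 0.2 are too close. The procedure will cover gallium citrate only.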